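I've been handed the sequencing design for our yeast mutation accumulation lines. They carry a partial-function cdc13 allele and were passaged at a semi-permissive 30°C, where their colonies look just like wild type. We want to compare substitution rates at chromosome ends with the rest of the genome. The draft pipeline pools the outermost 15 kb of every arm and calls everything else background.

That boundary needs moving. Healthy colonies tell me about typical cells, but a minority may resect beyond 70 kb, leaving hypermutable single-stranded DNA. I should allow for roughly fourfold more mutations at 50 kb, fading to nothing around 90 kb. The draft would bury that excess in the background.

I'll bin substitutions by telomere distance, divide by callable bases and generations, and compare each bin with wild type. Background will start well beyond 90 kb. Those distances rest on one allele and one arm, so I'll check where our own gradient flattens.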